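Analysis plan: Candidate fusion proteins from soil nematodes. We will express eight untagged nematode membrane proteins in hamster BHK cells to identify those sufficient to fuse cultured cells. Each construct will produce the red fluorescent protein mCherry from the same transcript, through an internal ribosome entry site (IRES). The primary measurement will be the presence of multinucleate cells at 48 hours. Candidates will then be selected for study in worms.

**Interpretation of the screen.** Clear fusion above background will be accepted. Red, unfused wells will remain unclassified, because the separately translated reporter demonstrates only uptake and transcription. In human 293T cells, two rotavirus species I NSP1-1 proteins fuse weakly alone at 18 hours, yet give no detectable fusion at about 48 hours from IRES constructs carrying green fluorescent protein, although the cells glow. Whether this extends to nematode proteins or mCherry is an open question. If it does, the screen alone would exclude active candidates.

**Required comparison.** Each unclassified construct will be run beside its untagged gene alone in the same backbone, with equal DNA. Separate wells of both formats will be fixed at 18 and 48 hours, so that a format effect can be distinguished from a timing effect. Tagging will wait until this is complete.

**Conditions.** We will start from a recipe that works in 293T cells, using about 2 × 10^5 cells per well in 24-well plates, 0.1 µg DNA and LyoVec, and adjust it for BHK. Both times will include empty vector, a reporter-only plasmid and a known fusion protein. Nuclear and F-actin stains will identify cells that share one outline around several nuclei.

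**Decision rules.**

1. If the known fusion protein fails, no negative will be recorded, and we will repair the assay or change cell line.
2. If only one format fuses at matched times, the candidate will count as active and be studied in that format.
3. If fusion follows time regardless of format, we will score at the time that shows it.
4. If both formats fuse at both times, the reporter will be retained.
5. If neither fuses and the control works, we will test monkey Cos7 cells and check protein expression before considering exclusion.

Every candidate with clear fusion in any of these conditions will advance to the worm experiments.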